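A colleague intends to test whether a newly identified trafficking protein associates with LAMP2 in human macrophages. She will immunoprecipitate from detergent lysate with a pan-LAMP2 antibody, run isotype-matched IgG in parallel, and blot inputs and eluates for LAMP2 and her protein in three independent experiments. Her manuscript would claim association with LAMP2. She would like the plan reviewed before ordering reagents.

A pulldown reports on the partners of everything the antibody captures. That becomes a problem when a partner is credited to one isoform: the LAMP2B antibody ab18529, for example, also collects LAMP2A, so its eluates need checking for LAMP2A before such a claim. This plan uses a pan-LAMP2 antibody to make a claim about LAMP2 as a whole, which holds whichever isoform carries the protein. Isoform-specific blots and knockout cells would not change that conclusion. Her input and IgG controls are sufficient, and she should proceed as written.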